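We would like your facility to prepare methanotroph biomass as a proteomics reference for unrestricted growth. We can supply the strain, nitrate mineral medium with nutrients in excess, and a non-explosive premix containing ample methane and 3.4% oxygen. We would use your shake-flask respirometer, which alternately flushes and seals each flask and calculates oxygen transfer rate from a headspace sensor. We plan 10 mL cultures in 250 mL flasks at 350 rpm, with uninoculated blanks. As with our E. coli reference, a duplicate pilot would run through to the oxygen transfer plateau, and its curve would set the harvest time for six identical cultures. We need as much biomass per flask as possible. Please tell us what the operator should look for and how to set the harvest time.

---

I need the latest harvest at which growth is still unrestricted. With nutrients and methane in excess, the plateau probably marks the oxygen transfer ceiling, so it is already too late. Would harvesting just before it do, as it often does for E. coli?

The sealed phases might starve the cells. However, the headspace holds about 0.3 mmol of oxygen, and a plausible uptake of 10 mmol per litre per hour removes only about 3% of that in five minutes. I can drop that concern. The small fill and fast shaking also give good transfer, and methane is stated to be ample.

But shaking cannot raise dissolved oxygen above saturation, which at 3.4% is only about 40 micromolar. The concentration falls as demand rises, to roughly 20 at half the transfer capacity and 8 at four fifths. E. coli respiration would barely notice, because its terminal oxidases have very high affinity. Methanotrophs, I know from their biochemistry, also need oxygen as a substrate for methane monooxygenase, whose affinity can be considerably poorer. I do not know this strain's value, but its carbon supply could slow while the transfer rate is still climbing. The proteome could then be adapting well before the plateau, and six replicates would agree beautifully on the wrong state.

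The pilot can reveal this. During balanced growth, oxygen uptake rises exponentially, so the operator should plot the logarithm of the blank-corrected rate against time and find the first sustained fall in slope. I expect a gradual bend, though I am only moderately sure how early it will come. A straight stretch supports unrestricted growth because the growth rate is holding while dissolved oxygen falls. Without one, I would not certify this reference.

I would set harvest about one doubling before the earlier pilot bends, and collect each of the six flasks when it reaches that transfer rate, since lag times can differ. That is the most biomass per flask I can defend, and any shortfall should be met with more flasks.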